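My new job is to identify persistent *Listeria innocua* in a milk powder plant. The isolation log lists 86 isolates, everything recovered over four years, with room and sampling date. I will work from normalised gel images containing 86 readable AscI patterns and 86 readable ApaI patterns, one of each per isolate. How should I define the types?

The natural definition uses both enzymes, which makes having two patterns a qualification for entry. Qualifications can exclude atypical cases systematically, much as a minimum length hides the shortest stretches of DNA carried along by mobile elements. With *L. innocua*, the danger is losing whole resident clones that AscI types and ApaI does not.

But that requires some isolate to lack a pattern. Here every one has both, and the log covers everything recovered, so nobody has filtered the collection before me. The rule will reject nothing.

I will use ordinary combined pulsotypes, grouping isolates that are indistinguishable with both enzymes. Then I will sort each group by date and list those recurring over at least six months.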